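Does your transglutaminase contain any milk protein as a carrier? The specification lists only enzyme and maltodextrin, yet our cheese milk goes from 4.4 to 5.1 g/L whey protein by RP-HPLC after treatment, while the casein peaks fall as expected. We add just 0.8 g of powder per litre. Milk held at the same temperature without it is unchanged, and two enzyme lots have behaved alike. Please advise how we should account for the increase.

A carrier cannot reasonably explain this, because the powder would need to be almost 90% whey protein to add 0.7 g/L. Trace milk content is a separate matter, covered by the lot's allergen declaration.

The increase is most likely cross-linked casein eluting under the whey peaks, which fits your falling casein peaks. Please do not count it as extra whey protein. It may even hide a loss, since the enzyme can also link whey proteins.

To check, adjust treated and untreated milk to pH 4.6 before adding any denaturant, centrifuge, and analyse the supernatants, where the increase should disappear. Some linked material may stay soluble, so compare the milks and supernatants by non-reducing SDS-PAGE. Weaker whey monomer bands after treatment indicate modification, whatever HPLC shows. Also run the powder by HPLC at 0.8 g/L in water, after a clean blank, as cross-linked casein can carry over.

Use 4.4 g/L in your mass balance as the total of free and linked whey protein. Use the supernatant method for routine comparisons once the gel supports it, bearing in mind that it excludes heat-denatured whey protein.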